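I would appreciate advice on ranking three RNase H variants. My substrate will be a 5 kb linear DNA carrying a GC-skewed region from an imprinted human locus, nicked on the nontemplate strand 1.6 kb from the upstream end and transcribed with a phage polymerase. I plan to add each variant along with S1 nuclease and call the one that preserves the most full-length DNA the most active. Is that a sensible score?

Your ranking could come out backwards. On this kind of substrate, expect RNA removal to uncover the template strand for S1. An active variant would then promote breakage, while a dead one would leave the DNA largely full length.

Check this with a known active RNase H first. Prepare nicked and unnicked DNA, each with and without transcription, and test buffer, RNase H only, S1 only and the pair. Keep S1 low enough to spare nearly all the nicked, untranscribed DNA. The signature is a crisp 1.6 kb band with a diffuse product near 3.2–3.3 kb, allowing an estimated 100–200 nucleotides for the hybrid. It should be strong only with nick, transcription and both enzymes.

Also try adding S1 at several intervals after RNase H. If breakage needs simultaneous digestion, finishing the RNase H step first may give a usable negative control. Intact DNA still would not certify reannealing, as forks can outlast the RNA.

Rank the variants by how quickly each abolishes the S9.6 antibody supershift in reactions without S1.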